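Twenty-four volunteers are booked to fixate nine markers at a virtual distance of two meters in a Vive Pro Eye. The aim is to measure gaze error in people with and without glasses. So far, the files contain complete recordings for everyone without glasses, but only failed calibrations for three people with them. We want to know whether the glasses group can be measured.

Hold the rubber light-blocking flaps folded down as the headset goes over the glasses. The reason follows from how gaze samples arise. Illuminators light the eye in infrared, cameras image it, and calibration maps those images to directions. Frames that push the flaps against the headset lenses can interrupt the first link while display light still gets through. Fog degrades the second link, so warm the headset too. Restoring both generally permits calibration, although this is informal experience that you should check by refitting your three volunteers. The glasses remain in the optical path, so expect poorer accuracy and precision.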